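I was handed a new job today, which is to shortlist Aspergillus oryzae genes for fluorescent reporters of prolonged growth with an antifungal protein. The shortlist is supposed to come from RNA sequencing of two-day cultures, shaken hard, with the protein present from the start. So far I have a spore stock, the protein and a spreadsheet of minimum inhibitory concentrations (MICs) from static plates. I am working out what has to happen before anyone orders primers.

My shortlist depends on having treated mycelium, which the plate MIC cannot guarantee. With hard shaking, about MIC/60 could give me nothing and half that only scraps, even with richer medium and a heavier inoculum. The precedent is just one protein and fungus, so I will check mine. I will run the exact flask conditions with an untreated control and twofold doses from MIC/16 to about MIC/1,000, then choose by weight a repeatable, harvestable level of inhibition. Briefly treating pregrown cultures would suit acute reporters, but those genes might be repressed during prolonged exposure.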